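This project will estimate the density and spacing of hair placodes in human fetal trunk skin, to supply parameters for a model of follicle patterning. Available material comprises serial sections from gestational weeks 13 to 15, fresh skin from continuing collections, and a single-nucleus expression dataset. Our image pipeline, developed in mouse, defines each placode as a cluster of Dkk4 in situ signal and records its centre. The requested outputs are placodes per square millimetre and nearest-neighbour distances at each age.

**Placode definition.** Placodes will be segmented on EDAR, with SHH or FGF20 as confirmation. DKK4 is expected to be undetectable in uncultured human fetal skin, although the placodes express other WNT targets. The mouse pipeline would therefore miss real placodes and could calculate spacing from background dots. A whole-skin RT-PCR band will not justify using DKK4, since amplification detects transcripts too rare to localise.

**Marker review.** We will inspect raw counts and positive fractions in the human dataset. Markers will be nominated when average log2 fold change × (fraction positive in placode / fraction positive in interfollicular epidermis) exceeds 1.5, then confirmed in tissue. KRT17 lacks enrichment in human placodes, and SOX2 misses the earliest dermal condensates, so neither will serve as a substitute.

**Eligible tissue.** Only uncultured skin will contribute measurements. Trunk placodes emerge around weeks 13–14, so the youngest specimens may contain few. Placode marker signal will also confirm RNA preservation. DKK4 will be recorded in a separate channel.

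**Probe validation.** Fresh explants will spend about 20 hours on filters at 37°C in DMEM containing 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside vehicle controls. Using species-matched probes, we will display embryonic mouse skin, native human skin, vehicle explants and stimulated explants together. The expected signals are strong, undetectable, weak and clearly increased, respectively.

**Decision rules.** Density and distances will be calculated from reconstructed EDAR-positive centres regardless of DKK4 status. Blank native placodes will be recorded as having DKK4 below detection only when stimulated explants stain. Blank stimulated explants will trigger checks of the probe and stimulation.

**Limits.** Evidence on human DKK4 is sparse and confined to the first two trimesters, so our controls will check the expectation locally. The model will not treat undetectable staining as proof of zero expression or lack of function.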